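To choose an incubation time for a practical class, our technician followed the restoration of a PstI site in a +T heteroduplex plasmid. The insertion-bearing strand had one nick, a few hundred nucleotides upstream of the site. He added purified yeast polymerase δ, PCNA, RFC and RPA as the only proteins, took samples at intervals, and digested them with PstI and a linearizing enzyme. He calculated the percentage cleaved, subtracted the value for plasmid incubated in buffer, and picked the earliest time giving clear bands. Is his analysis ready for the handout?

PstI can nick the insertion-free strand of a +T site that has never been corrected, so cleavage does not always demonstrate synthesis. To produce misleading fragments, however, it needs a second nick on the opposite strand within about five nucleotides. Active Mlh1-Pms1 can supply one, and reactions containing it need a background tube that retains all the nicking factors and lacks just the polymerase.

His mixture consists of a polymerase, its clamp, the clamp loader and a single-stranded DNA binding protein. None of these incises beside the mispair. Hundreds of base pairs separate the existing nick from any made by PstI, which is ample to hold an uncorrected molecule together on the gel.

His buffer control is therefore adequate, and cleavage above it can be read as site restoration. Here that comes from polymerase δ displacing the old strand and copying the template, with no mispair recognition involved. He can keep his calculation of fragments over fragments plus full-length linear DNA, subtract the buffer value as before, and put the chosen time in the handout.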